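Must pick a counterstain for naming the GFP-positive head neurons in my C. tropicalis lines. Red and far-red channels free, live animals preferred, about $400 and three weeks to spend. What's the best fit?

Use DiI, which works live and fits your budget and schedule. Choose DiD instead if you might add a red reporter.

1. Dilute a 2 mg/ml stock in DMF 1:200 in M9.
2. Rock washed young adults in it for two to three hours in the dark.
3. Destain on a seeded plate for an hour, mount in levamisole and image at 561 nm.

Expect ASK, ADL, ASI, AWB, ASH and ASJ. That is the C. elegans pattern, so stain N2 alongside and check processes as well as positions. Staining with 50 mM calcium acetate, in water instead of M9, can add IL2 neurons.

For unfilled GFP cells, use these landmarks with DIC to shortlist names, then confirm important ones with a red marker construct.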